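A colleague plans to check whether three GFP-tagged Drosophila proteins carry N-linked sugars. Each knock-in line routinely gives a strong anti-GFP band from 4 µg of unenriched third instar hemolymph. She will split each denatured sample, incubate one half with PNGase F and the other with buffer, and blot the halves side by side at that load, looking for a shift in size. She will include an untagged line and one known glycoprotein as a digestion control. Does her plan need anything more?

The plan is sound. Hemolymph blots probed for GFP often fail to show proteins that do circulate, so anyone interpreting blank lanes from untested lines needs several known circulating proteins to gauge how often that happens. Here, all three proteins are reliably visible at the chosen load, and the answer comes from where each band runs. A miss rate would change nothing. She should proceed with her existing controls and read a downward shift, relative to the buffer-only half, as evidence of N-linked glycosylation.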